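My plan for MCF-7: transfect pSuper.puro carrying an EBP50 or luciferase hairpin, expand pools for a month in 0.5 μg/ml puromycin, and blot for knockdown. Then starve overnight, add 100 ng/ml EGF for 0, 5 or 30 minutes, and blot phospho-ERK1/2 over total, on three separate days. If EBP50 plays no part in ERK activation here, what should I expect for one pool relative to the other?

A pSuper hairpin is processed into an siRNA that depletes its target, and puromycin selection yields a pool of many independent integrants. EGF at 100 ng/ml is a near-saturating stimulus for the EGFR-Ras-Raf-MEK route, and phospho-ERK over total ERK reports activation independently of loading.

Could a month of selection or off-target silencing separate the pools anyway? Both share the vector, drug and time in culture, and pooling averages out the quirks of individual clones. Off-target effects do differ between hairpins, but they are mostly modest, and this hairpin would have to deplete a limiting pathway component enough to alter a strongly driven response. Nothing here points to that.

If EBP50 plays no part, the two pools should therefore look alike. Both will show low phospho-ERK after starvation, a strong rise at 5 minutes and usually a partial decline by 30 minutes. The knockdown-to-control ratio should be about 1 at each time, within the scatter of the three days, even though the EBP50 band is clearly reduced.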